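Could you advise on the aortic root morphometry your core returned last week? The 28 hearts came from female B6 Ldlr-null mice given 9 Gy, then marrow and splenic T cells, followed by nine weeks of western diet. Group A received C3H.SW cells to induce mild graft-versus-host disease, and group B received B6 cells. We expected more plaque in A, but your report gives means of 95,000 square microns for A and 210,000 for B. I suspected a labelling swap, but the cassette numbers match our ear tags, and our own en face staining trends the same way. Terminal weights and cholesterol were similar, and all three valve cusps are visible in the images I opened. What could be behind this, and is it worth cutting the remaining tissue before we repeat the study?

The difference is most likely real, and my first suspect is the donor strain. Matching tags, comparable anatomy and your en face trend make a swap or sectioning error unlikely.

- Group A's plaque macrophages have a C3H background, so you changed their genetics as well as inducing GVHD. Marrow from a resistant strain can lower plaque enough to hide a harmful T-cell effect, though not necessarily in every pairing. C3H mice resist atherosclerosis, but much of that resistance lies in the vessel wall, so this needs testing.
- GVHD may have suppressed monocyte or B-cell recovery, which any saved blood counts could show.
- Group A may have had lower cholesterol earlier on, so check interim weights and plasma.

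Some further cutting is worthwhile, but more area measurements are unlikely to erase a twofold gap. Use spare slides first, then cut six representative hearts per group for CD68, CD3 and collagen. Small, macrophage-rich lesions would suggest slower ordinary atherosclerosis, whereas T-cell-rich intimal thickening or coronary arteritis would suggest alloimmune injury. Keep the other blocks.

For the repeat, give T-cell-depleted marrow from each donor, with and without that donor's T cells, to about 15 mice per group, and follow counts and cholesterol monthly. Make C3H.SW marrow with versus without T cells your main comparison, and use the B6 pair to check that any T-cell effect requires a mismatch. If C3H.SW marrow alone gives less plaque than B6 marrow alone, donor background is the likely cause, while a change in either direction that requires mismatched T cells implicates GVHD. If you can afford only two groups, keep the C3H.SW pair.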